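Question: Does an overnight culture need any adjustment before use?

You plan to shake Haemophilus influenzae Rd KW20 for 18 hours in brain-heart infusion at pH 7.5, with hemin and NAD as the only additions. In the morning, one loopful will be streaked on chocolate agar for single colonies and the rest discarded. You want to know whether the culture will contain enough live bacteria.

Colonies on a streak plate arise from live cells that the loop has spread far enough apart to grow separately. An ordinary overnight culture holds so many that most of the technique is devoted to thinning them out.

The broth deserves attention when a procedure needs a large number of living cells at harvest. Under these growth conditions, Rd KW20 started at pH 7.5 has only about a quarter of the 18-hour viable count that it reaches from pH 9.0. For a bulk inoculum, that is good reason to raise the starting pH with NaOH.

Here, the whole requirement is a few isolated colonies from one loopful. Even the lower yield exceeds that by a wide margin, and four times as many cells would simply need more spreading. Added ornithine, which at 50 mM can leave this strain with no detectable survivors by morning, is also absent from your recipe.

Keep the broth at pH 7.5, streak in the normal way with a sterile loop for each sector, and pick a well-separated colony.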